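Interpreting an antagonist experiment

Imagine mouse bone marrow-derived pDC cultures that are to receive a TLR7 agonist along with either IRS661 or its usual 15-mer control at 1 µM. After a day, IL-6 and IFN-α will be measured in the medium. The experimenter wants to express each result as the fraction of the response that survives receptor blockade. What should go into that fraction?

Each well accumulates cytokine in response to everything added. Call the stimulated readings I for inhibitor, K for control and V for vehicle. The reported fraction is I/K = (I/V) ÷ (K/V), so any effect of the control rescales the answer. If a control doubled the output, a useless inhibitor would seem to halve it.

For the 15-mer at 1 µM in C57BL/6 cultures, K/V is close to one for IFN-α driven by influenza or polyU, but exceeds one for IL-6. Without agonist, the 15-mer induces strong IL-6 and moderate IFN-α. It follows that passing on one readout or condition cannot validate another.

Start with an equimolar, fully phosphorothioated scramble of IRS661. It is neutral for both cytokines at 1 µM in virus-stimulated 129S7 cultures, though the evidence goes no further. Test vehicle, 15-mer and scramble in your cells at your working dose, with and without agonist, keeping any transfection reagent in all wells. Measure both cytokines and every other intended readout at 24 hours.

Replace a control that stimulates. If it inhibits, replace it or retest it and IRS661 at a lower dose. Use I/K only once the control equals vehicle everywhere.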